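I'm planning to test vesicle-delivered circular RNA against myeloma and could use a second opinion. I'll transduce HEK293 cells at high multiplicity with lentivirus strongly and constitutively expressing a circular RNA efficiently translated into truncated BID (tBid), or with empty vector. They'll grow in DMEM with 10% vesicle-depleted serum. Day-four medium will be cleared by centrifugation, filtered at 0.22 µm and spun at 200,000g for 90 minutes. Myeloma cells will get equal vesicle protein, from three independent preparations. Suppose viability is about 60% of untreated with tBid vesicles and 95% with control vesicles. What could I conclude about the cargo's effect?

You could conclude that the tBid preparation lowers viability, but not that delivered circular RNA is responsible.

The difficulty is that your producer cells translate the cargo too. tBid is already active and triggers BAX/BAK-dependent apoptosis within hours of accumulating. HEK293 cells have some protection from adenoviral E1B-19K, but strong expression at high multiplicity will probably kill much of the culture before day four, leaving mainly low expressers.

Filtration removes large apoptotic bodies, but small apoptotic vesicles, membrane fragments and protein complexes, potentially including tBid itself, will pass through and pellet at 200,000g. Your control comes from healthy cells, so equal protein means equal amounts of very different material. Three preparations would simply repeat that mismatch.

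Check producer counts and annexin V staining first. Then make vesicles in cells that tolerate the cargo, such as BAX/BAK double knockouts, and compare against an untranslatable circle and an inactive BH3 mutant. Attributing the killing specifically to RNA also requires showing new tBid synthesis in the myeloma cells, since protein could still be carried over.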